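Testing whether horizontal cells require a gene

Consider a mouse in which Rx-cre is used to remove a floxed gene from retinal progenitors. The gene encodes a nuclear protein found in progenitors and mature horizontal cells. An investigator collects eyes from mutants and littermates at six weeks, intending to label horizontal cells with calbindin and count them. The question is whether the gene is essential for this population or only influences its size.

The answer depends on where the counts are made. Recombination with this driver can be complete nasally yet patchy elsewhere, so conventional dorsoventral sections include escaped cells and understate the loss. Orient the eyes before removal, section them nasotemporally, and report nasal counts separately against equivalent control fields. Because support for the nasal bias is slender, verify it by staining oriented wholemounts for the protein. Then examine the remaining horizontal cells with the same antibody. Only those lacking the protein demonstrate that the type can persist without it.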